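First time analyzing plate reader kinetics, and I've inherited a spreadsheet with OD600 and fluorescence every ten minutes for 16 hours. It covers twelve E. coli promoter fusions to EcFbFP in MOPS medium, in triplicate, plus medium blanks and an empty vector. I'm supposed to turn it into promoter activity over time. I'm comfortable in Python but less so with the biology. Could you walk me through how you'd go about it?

The quantity you want is the rate of fluorescence increase divided by OD, (dF/dt)/OD, which estimates net reporter production per cell. Plain F/OD shows how much has accumulated, so it lags behind the promoter.

Start by reshaping the data in pandas to one row per well and time, and plot every raw curve. Look for growth in blanks, spikes from bubbles, and fluorescence stuck at one maximum value, which means detector saturation. Exclude affected readings and record why.

Subtract the mean medium blank from both channels at each time. Cells also fluoresce on their own, largely from flavins, which the empty vector lets you correct. Interpolate its fluorescence against OD during growth and subtract the value at each sample's OD. In stationary phase, matching by time since growth stopped works better.

Derivatives amplify noise, so use scipy.signal.savgol_filter, starting with window_length=7, polyorder=2, deriv=1 and delta=1/6 to get fluorescence change per hour. Divide by smoothed OD, dropping points below a corrected OD of about 0.02, where the ratio becomes erratic. Process each well separately, then plot the mean and standard deviation. Run the empty vector wells through the same steps to see your noise floor.

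Also calculate growth rate as the slope of ln(OD). During steady exponential growth with level F/OD, activity should roughly equal growth rate times F/OD, which is a handy check on your code.

EcFbFP needs no oxygen-dependent maturation, but don't assume it is stable. When it is strongly expressed in minimal medium, especially on glycerol, F/OD can fall despite a steady promoter, partly through degradation and possibly through shortage of its flavin cofactor. Flag fusions whose F/OD falls while ln(OD) is still linear. Before calling that promoter shutdown, ask for an aerobic run with YFP or GFP in the same construct, strain and medium. If they disagree, iLOV is the flavin reporter to try next.

To compare promoters, average activity over the same exponential OD window, and plot against OD as well as time so different lags don't look like regulation. Most promoters slow as growth ends, so a shared drop then is normal, and small negative values are usually noise unless they persist. Finally, ask whether the triplicates came from separate colonies, since wells from one culture show only technical variation.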